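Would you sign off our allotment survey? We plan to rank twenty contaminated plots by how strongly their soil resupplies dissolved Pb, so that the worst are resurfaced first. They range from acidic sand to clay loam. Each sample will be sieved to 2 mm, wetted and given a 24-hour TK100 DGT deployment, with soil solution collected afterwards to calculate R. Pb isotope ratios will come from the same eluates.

Reply: Your ranking depends on a device that puts something into each sample while taking something out. Samples respond unequally to such an input, so even a perfectly standardised procedure can shuffle their order.

TK100 hands protons to the soil, which probably frees sorbed Pb next to the window. Its R values run about three to ten times above those from Chelex, and the greatest excess is seen in poorly buffered soil. Your acidic sands could thus climb the list and take money from plots with greater native resupply.

Before starting, switch the ranking measurement to Chelex. Deploy it on all twenty soils under the same conditions, and divide each DGT Pb concentration by that soil's solution concentration. Values around 0.2 indicate limited resupply. Calibrating TK100 on one plot won't do, since the excess changes from soil to soil.

You can retain TK100 for the isotope ratios, which agree between resins where the soil's Pb pools are isotopically uniform. Allotments may mix paint, ash and petrol Pb, so confirm that agreement using some of the Chelex eluates.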